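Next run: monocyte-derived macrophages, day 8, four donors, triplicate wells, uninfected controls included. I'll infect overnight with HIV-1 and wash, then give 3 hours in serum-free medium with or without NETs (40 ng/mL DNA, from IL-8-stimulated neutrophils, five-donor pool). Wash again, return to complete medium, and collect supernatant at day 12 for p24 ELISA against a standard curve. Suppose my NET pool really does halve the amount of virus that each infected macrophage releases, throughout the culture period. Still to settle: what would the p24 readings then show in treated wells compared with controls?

The ELISA responds to capsid protein in the supernatant, whether it comes from virions or leaks from damaged cells. It therefore tracks release per cell multiplied by the number of producing cells, accumulated since the last medium change. Leftover inoculum could add a floor to both arms, but after two rounds of washing it should be small beside twelve days of productive infection.

NETs could conceivably lower the signal on their own by trapping virions or degrading p24 with their proteases. To imitate or distort a twofold effect, they would have to remove a substantial share of antigen made days later. You add only 40 ng/mL DNA, wash it away after three hours, and return the cells to complete medium, where serum supplies protease inhibitors, so that is unlikely. Both arms share the serum-free step, and the uninfected wells establish background. If the NETs did nothing, treated and control infected wells should read alike.

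Viral spread can affect the size of the difference. If your virus is still reaching new cells, halving release could also reduce the number infected, taking treated wells below half. If most susceptible cells are infected early, or spread is mainly by direct contact and little affected, the ratio stays near half. Erasing the difference would take something like extensive loss of producing cells in the controls alone, which is unlikely given how well macrophages tolerate infection.

Under your supposition, treated wells should show clearly lower p24, roughly half that of the same donor's infected controls, and somewhat less if spread compounds the effect. Uninfected wells should sit at background. Absolute concentrations may vary widely among the four donors, so compare within each donor, and dilute the supernatants into the standard curve's range so that saturation doesn't flatten the difference.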